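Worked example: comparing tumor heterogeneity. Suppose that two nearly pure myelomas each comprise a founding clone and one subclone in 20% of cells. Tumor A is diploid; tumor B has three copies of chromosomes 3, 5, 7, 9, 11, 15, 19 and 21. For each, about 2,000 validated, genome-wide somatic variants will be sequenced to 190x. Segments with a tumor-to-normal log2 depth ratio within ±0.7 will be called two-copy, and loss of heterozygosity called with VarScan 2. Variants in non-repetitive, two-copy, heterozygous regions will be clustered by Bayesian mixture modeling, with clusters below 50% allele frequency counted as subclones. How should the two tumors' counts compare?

Tumor A should show one subclone and tumor B at least two, although each really has only one.

In A, founding mutations cluster at about 50% allele frequency, and the subclone sits at 10%.

In B, three copies give a log2 ratio of log2(3/2), or 0.58, and less after normalizing to total depth. The trisomies therefore pass as two-copy. The loss of heterozygosity filter will not reliably remove them, because both parental alleles remain. These chromosomes make up roughly a third of the genome, so hundreds of variants are affected. Founding mutations on one of three copies sit at 33%, while those duplicated with the chromosome sit at 67%. At 190x, the sampling standard deviation is roughly 3.5 percentage points, so the 33% group forms its own cluster and is counted as a subclone. The real subclone appears at 10% and about 7%, which may merge or split.

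B's extra heterogeneity is thus an artifact. Excluding the trisomic chromosomes, or correcting for allele-specific copy number, restores one subclone in each tumor.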